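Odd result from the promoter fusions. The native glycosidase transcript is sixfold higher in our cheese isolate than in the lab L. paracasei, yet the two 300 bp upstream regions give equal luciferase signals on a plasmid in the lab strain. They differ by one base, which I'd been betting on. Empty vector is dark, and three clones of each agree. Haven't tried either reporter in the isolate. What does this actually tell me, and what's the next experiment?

It tells you that the base change isn't sufficient to alter expression from that fragment, on a plasmid, in the lab strain. My best bet is a difference in the isolate's regulation, such as a sugar-specific regulator, sugar uptake or CcpA-mediated catabolite repression. Your base could still matter in that background.

Next, put both reporters and the empty vector into the isolate. Assay both hosts side by side, using three clones each and the sugar and growth phase that gave the sixfold difference. Measure the native transcript in the same cultures to confirm that the difference is still there.

If both reporters rise in the isolate, the host background is responsible, so compare the regulator and transporter genes. A constitutive reporter will control for host differences in copy number and light output. If only the isolate's version rises, your base matters but needs something that host supplies.

A less likely host factor is DNA methylation. Easily transformed lab strains may lack an isolate's restriction-modification system, whose methylation can occasionally alter promoter activity. If regulators don't explain the difference, especially if the isolate transforms poorly, compare both promoters by methylation-aware sequencing of genomic DNA and mutate any differently methylated site.

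If neither reporter rises, look for sequence outside the 300 bp, transcription from an upstream gene, extra gene copies or greater mRNA stability. Start with RT-PCR across the upstream junction, since glycosidase genes often sit within operons. A multicopy plasmid can also titrate a repressor and hide a real difference, so the definitive test of your base is to swap it in the chromosome.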